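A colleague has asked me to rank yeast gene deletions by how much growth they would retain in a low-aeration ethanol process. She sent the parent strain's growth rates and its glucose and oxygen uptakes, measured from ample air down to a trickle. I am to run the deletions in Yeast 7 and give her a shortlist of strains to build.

Every ranking depends on getting the parent right. Even with both uptakes fixed, Yeast 7 overstates growth at high glucose-to-oxygen ratios, exactly where her process operates, by looping through unsupported mitochondrial aspartate transport. Deletions could look harmless because that loop compensates.

I will therefore constrain both uptakes, set that reaction, r_1117, to (0, 0), and check the parent's maximized growth against her measurements. If only the low-air predictions remain excessive, I will minimize absolute fluxes at optimal growth and trace leftover loops before touching ATP maintenance. Then I can screen deletions, keeping the block.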